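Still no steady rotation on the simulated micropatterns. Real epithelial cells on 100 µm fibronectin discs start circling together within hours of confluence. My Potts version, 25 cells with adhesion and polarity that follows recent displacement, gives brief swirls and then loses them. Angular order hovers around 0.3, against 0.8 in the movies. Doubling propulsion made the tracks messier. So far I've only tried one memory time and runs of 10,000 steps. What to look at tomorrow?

I'll sweep memory time first, since my best bet is that polarity fades before the cells can align around the disc. I'll restore the original propulsion and try 0.3, 1, 3, 10 and 30 times the current memory, with five seeds each. The useful range may be in the middle, because very long memory also slows alignment.

Run length comes next. I'll convert steps to hours by matching cell speed, extend to 100,000 steps and plot order against time. A slow rise at the old settings would mean I stopped too early, while repeated rises and collapses would point to memory or noise.

Before launching, I'll check that order is calculated over equivalent intervals in simulations and movies, since lattice jitter drags it down at short intervals. I'll also take its magnitude before averaging seeds, so opposite rotations don't cancel.

I'll replay the existing runs with each cell coloured separately, too. Propelled cells can fragment and slip through neighbours, which might explain the messier tracks. If they do, I'll add a connectivity constraint before the sweep and check that a lone cell still moves realistically.

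If swirls still collapse, I'll halve the temperature or any polarity noise, one at a time, checking that cells stay whole and mobile. If cells catch at the rim, I'll make the boundary less adhesive, and if gaps open, I'll check that the target areas fill the disc.

A useful parallel test is to start with all polarities tangential. If rotation lasts, the difficulty is getting it started. If it decays across the sweep, my fallback is weak polarity alignment between neighbours.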